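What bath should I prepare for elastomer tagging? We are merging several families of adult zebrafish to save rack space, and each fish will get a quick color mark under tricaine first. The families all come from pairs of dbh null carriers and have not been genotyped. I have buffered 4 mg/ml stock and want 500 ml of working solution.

Add 10 ml of stock to 490 ml of system water, giving 0.08 mg/ml, and use it for everyone from the start. Roughly a quarter of your fish are dbh homozygotes, which survive this strength but often die after the customary 0.16 mg/ml. Tag each once it is unresponsive. If one stays reactive, let it recover and consult your veterinarian instead of strengthening the bath. The evidence is informal, so monitor recovery and genotype any losses. Watch future pairings as well, because homozygotes sometimes die during or just after spawning.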